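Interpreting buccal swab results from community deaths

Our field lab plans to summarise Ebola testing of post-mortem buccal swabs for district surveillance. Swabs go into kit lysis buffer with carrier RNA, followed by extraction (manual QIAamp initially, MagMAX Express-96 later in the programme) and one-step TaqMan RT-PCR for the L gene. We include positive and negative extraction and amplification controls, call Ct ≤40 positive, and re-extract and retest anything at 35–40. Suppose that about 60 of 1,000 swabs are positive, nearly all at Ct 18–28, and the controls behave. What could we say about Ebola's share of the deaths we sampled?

Let's imagine that our figure of 60 in 1,000 turns out to be wrong despite clean controls, and work backwards to where that could have happened.

The extraction controls show that each run worked, but they wouldn't necessarily reveal a modest difference in recovery between columns and magnetic beads. How big would that difference need to be? Our positives sit at Ct 18–28, at least twelve cycles inside the cutoff, so we would have to lose roughly 4,000-fold to miss even the weaker ones. A change between two working methods plausibly costs a cycle or two. That matters near the limit, but we have hardly any samples there.

One step earlier, we reach the swab itself, which batch controls can't see. A badly collected, degraded or inhibitory specimen could read negative in a perfect run. However, people who die of Ebola generally carry very high viral loads, including in oral fluid, and lysis buffer protects the RNA. If marginal specimens were hiding many cases, we would expect a tail of positives through the 30s. An occasional complete failure is possible, but a large hidden group is unlikely.

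Could we be overcounting through carryover that happened to miss the negative controls? Trace contamination usually produces late signals, and we retest the latest of those from a fresh extraction. It is a poor explanation for dozens of strong positives.

So we can say that about 6% of the sampled deaths were Ebola-positive, with a 95% interval of roughly 4.7–7.7%. At these loads, Ebola very probably caused those deaths, and we can reasonably pool the two extraction periods. The figure describes the deaths we swabbed, and extending it to the whole district depends on how representative those were.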